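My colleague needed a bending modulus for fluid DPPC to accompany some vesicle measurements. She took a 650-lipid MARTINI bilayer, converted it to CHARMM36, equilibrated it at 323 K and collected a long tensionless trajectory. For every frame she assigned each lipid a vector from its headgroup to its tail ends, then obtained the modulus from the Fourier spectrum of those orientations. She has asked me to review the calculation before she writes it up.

The box is reasonable for this analysis, and she can proceed.

A patch inherited from MARTINI deserves scrutiny when the moduli come from correlations between the heights of the two leaflets. That fit is confined to wavevectors below the point where the leaflets decouple, which drops from about 1.1 nm⁻¹ in MARTINI DPPC to 0.82 nm⁻¹ in CHARMM36. A small box then leaves too few points, and good precision takes around 1,800 lipids.

Her modulus, however, comes from lipid orientations. Analyses of orientation and tilt spectra can use higher wavevectors, so the interleaflet cutoff does not set her box size. About 650 lipids is a workable number for them, and rebuilding at nearly triple the size is unnecessary.

I would request only the ordinary checks. She should confirm that the area has settled, compare estimates from separate blocks of the trajectory, and show that modest changes to the fitting range leave the answer stable. Her write-up should also state exactly how she defined the surface and lipid vectors, since those choices affect the result.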